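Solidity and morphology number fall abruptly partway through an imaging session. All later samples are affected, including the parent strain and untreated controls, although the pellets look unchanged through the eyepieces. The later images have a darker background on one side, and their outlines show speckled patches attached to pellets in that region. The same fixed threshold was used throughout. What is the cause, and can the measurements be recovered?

Almost certainly the lighting shifted, so your fixed threshold now counts dark background as pellet. The ragged outlines lower both scores, which are usually recoverable from the raw images.

1. Divide each affected image by a blank field taken under the same faulty lighting. Without one, use Fiji's Subtract Background with "Light background" ticked and a radius well above the largest pellet's.
2. Reprocess the whole session with consistent background correction and one threshold rule, such as Otsu. Avoid heavy smoothing, which erases real hyphae.
3. Inspect the outlines and confirm that controls agree between early and late images, and between sides.

If correction fails, measure only the evenly lit region in every image, or rephotograph. Next time, check lamp alignment, lock the exposure and take a blank first.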